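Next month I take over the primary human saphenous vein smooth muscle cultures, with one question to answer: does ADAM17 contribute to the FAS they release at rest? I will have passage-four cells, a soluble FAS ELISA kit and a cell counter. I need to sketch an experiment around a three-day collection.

Most people would reach for BB-94 or GM6001 and drop ADAM17 if little changed. But in human vascular smooth muscle cells those drugs barely move soluble FAS, even when replenished daily, while ADAM17 knockdown brings it down. Why they differ is unresolved.

If I see weak inhibition, I need two separate ADAM17 shRNAs, a non-targeting control and a blot confirming depletion. Then I'll assay the three-day medium and normalize to cell count. If both hairpins lower FAS, I'm keeping ADAM17.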